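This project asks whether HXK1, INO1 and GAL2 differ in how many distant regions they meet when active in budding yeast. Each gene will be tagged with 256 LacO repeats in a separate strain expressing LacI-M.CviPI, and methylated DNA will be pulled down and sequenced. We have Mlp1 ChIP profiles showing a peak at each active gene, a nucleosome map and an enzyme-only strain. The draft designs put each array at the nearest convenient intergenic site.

Signal accumulates wherever the array carries the enzyme during induction. An array within about 3 kb of a pore anchor probably travels little, and it can report under a tenth of the distant contacts seen from 6–9 kb. Convenient insertion sites could thus produce a ranking of placements instead of genes.

**Design.** Before cloning, we will measure from each candidate site to the closest Mlp1 peak on either side. All three arrays will sit at matched distances within 7–9 kb.

**Calling.** After two hours of weak enzyme induction, we will count reads per nucleosome-depleted region. Gains over the enzyme-only strain, grown in matching medium, must have log2 fold change above 0.7 and adjusted P below 0.05. Those beyond 30 kb or on another chromosome enter the total.

**Interpretation.** Every total will appear beside its anchor distance. Any array forced closer will be excluded from the ranking, however strong its local signal. Because the spacing rests on limited evidence and local context may matter, we will retest the lowest-ranked gene from a second offset site.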